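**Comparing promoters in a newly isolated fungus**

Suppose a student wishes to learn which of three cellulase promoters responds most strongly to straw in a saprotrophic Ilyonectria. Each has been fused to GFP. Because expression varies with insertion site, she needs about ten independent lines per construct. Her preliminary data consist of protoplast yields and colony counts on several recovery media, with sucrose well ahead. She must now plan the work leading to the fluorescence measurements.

The comparison depends on obtaining thirty lines, and that can depend on the sugar in the transformation solutions. Sucrose seems the natural choice, but regeneration measures only whether a protoplast can grow into a colony. A sugar that excels there may yield almost no transformants. In Ilyonectria, mannitol can exceed both sucrose and the customary sorbitol by more than an order of magnitude, for unknown reasons.

The starting buffer, called STC, therefore contains 200 g/L mannitol, 50 mM calcium chloride and 50 mM Tris-HCl at pH 8.0. The same buffer is used to prepare 40% PEG4000. Mannitol approaches its solubility limit here, which calls for warming and a check for crystals.

Because experience extends to very few isolates, the student should first test one construct with all three sugars at 20%, 40% and 60% PEG, in triplicate, keeping protoplasts, DNA and plating medium constant. The factors must be crossed, as an unsuitable PEG level makes every sugar look useless. Transformants per reaction then determine both the recipe and how many reactions each promoter requires.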